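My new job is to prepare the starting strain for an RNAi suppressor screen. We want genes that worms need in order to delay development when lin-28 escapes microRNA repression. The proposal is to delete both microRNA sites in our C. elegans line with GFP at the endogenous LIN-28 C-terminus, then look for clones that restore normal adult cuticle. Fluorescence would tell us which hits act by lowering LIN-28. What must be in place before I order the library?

Worms with C-terminal GFP on LIN-28 can lose both sites, glow four to five times brighter as late larvae, and still develop with no apparent defect. The same deletion retards untagged worms. As proposed, then, my screen would have nothing to suppress, and even the empty vector would look like a rescue. A healthy parent and a normal western blot would give me no warning.

I need the identical deletion in an untagged background, and I will keep both unedited parents as controls. Before screening, I will score all four strains blind on control RNAi at the screening temperature, to see whether the untagged defect is frequent enough for rescue to stand out.

The green mutant is still useful for sorting hits. I can compare its fluorescence on each clone with control RNAi, matching stage and cell type. That only tells me about the fusion, so I will check by RT-qPCR that mRNA responds similarly in both backgrounds.

I will screen the untagged deletion line and save the tagged one for follow-up imaging.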